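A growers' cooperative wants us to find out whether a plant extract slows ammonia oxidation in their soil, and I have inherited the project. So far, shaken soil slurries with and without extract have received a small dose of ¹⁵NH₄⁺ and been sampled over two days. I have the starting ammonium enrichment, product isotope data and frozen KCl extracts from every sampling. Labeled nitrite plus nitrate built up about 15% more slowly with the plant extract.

Most people would divide each slope by the starting enrichment and announce a mild inhibitor. But the extract could also feed microbes that consume labeled ammonium and release unlabeled ammonium. Nitrifiers working at an unchanged pace would then make less labeled product. Neither good replication nor straight lines would warn me.

The frozen samples are therefore my priority. I will measure ammonium's ¹⁵N fraction at every sampling, average it over time for each slurry, and divide that slurry's slope by the result. If both treatments started alike but the treated average is 15% lower, the supposed inhibition is gone.

If those samples prove unusable, I will repeat both treatments with paired labels, giving one set ¹⁵NH₄⁺ and the other ¹⁵NO₂⁻, with total additions matched. In the latter, ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt), where f is nitrite's mean ¹⁵N fraction. Soil can consume nitrite in other ways, so I must verify that the lost label turns up in nitrate.

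For now, I will tell the growers that slower oxidation and faster dilution are indistinguishable.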